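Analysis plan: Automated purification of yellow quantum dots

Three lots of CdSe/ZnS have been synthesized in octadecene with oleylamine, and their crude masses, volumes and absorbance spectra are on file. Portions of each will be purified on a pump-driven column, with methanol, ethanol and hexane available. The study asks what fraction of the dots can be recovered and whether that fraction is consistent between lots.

Recovery will be assessed with methanol loading onto nonporous octadecyl-silanized beads, because capture requires an immiscible oil film. Ethanol loading would understate attainable recovery, as agglomerates alone do not adhere.

Once ultraviolet inspection confirms capture, each run will receive 2 VE of methanol, where VE elutes 99.5% of a dye pulse. The more powerful ethanol wash will follow, limited to 0.5 VE and ended sooner upon breakthrough. Hexane will elute the product.

For each lot, we will report the product-to-feed ratio of dilution-corrected first-exciton absorbance multiplied by volume.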